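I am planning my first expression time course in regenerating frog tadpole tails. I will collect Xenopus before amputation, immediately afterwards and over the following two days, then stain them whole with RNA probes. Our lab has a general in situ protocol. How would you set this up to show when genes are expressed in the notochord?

Build your protocol around the tails that have already healed, giving them 15 minutes of proteinase K, washes of 10 minutes in PBS with 0.2% Tween, and about 24 hours of BM Purple with levamisole. Their notochords are sealed off, whereas a new cut admits reagents easily. A general protocol can work beautifully at time zero and miss the same RNA a day later.

Begin with a few healed specimens, using 10 µg/mL enzyme at room temperature. Adjust until you see the notochord without losing the blastema or its covering. Abundant transcripts or rising sense background may call for shorter development.

In the main run, stain fresh amputations your normal way as positive controls, and put a few through the long version too. Open some uninjured tails after fixation, since closed ones may look negative despite expressing the gene.

Treat these times as a starting point drawn from one laboratory's qualitative experience. Darker staining on one day need not mean more RNA, so check gains and losses with a reporter or hybridization on sections.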